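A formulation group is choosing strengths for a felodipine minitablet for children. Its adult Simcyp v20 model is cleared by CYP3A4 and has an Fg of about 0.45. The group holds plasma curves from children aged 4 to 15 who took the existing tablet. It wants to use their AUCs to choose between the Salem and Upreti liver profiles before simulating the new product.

A swallowed dose must be absorbed and survive gut and liver, so AUC = dose × fa × Fg × Fh / CL. Intestinal CYP3A4 lowers Fg, while hepatic CYP3A4 lowers Fh/CL. AUC reveals only their product, so either organ can mask errors in the other.

Switching profiles moves both terms, because v20 gives Salem a maturing gut and Upreti no gut ontogeny. Therefore, cross both liver profiles with explicitly entered maturing, flat and Upreti gut curves. Evidence for any pairing is mixed, so check which keeps predicted/observed AUC near one across ages. If the liver ranking flips, these data cannot identify hepatic maturation.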